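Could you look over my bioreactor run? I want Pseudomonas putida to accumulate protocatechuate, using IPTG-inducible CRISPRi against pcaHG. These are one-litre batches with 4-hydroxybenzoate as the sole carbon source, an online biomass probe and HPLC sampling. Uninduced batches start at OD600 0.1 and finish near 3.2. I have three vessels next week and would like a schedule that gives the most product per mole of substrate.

The customary schedule puts IPTG in the vessel with the inoculum, but that head start can give more biomass and less product. Your cells need PcaHG to feed, so repression during lag may hand the reactor to those with the weakest knockdown. That explanation is unproven.

Seed all three vessels from washed, uninduced exponential cultures. In the first, wait until the logarithm of the background-corrected biomass signal begins rising in a straight line, then inject IPTG. More than three doublings must remain to thin out the enzyme already made. Your ceiling is therefore 3.2/8 = 0.4, so aim for about OD 0.2 if growth is established by then. Expect the response to build over several hours.

Give the second vessel the same dose at inoculation. The benefit of waiting has little evidence behind it across guides and promoters, and this vessel checks it for yours. Run a non-targeting strain in the third, induced like the first.

Sample for at least 24 hours, compare moles of protocatechuate formed per mole of substrate consumed, and repeat before adopting a schedule.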